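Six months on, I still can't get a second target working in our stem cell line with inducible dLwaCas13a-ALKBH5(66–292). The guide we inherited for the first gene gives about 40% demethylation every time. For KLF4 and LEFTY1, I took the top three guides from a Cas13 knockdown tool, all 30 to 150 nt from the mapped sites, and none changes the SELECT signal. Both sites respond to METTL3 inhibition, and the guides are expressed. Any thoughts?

My best bet is that the inherited guide covers its m6A and the new ones don't. With ALKBH5(66–292) on a short linker to dLwaCas13a, the spacer should overlap the methylated A, despite the enzyme's preference for single-stranded RNA. Even a few nucleotides clear can be too far, and knockdown tools choose guides for cleavage without regard to that. Your first gene shows that the editor works, and the inhibitor response shows that SELECT can see both sites.

1. Map the inherited guide onto its transcript before ordering anything, since the window may vary with site and linker. If it covers the methylated A, make two or three unique 28 nt spacers covering each new site, whatever their prediction scores. The best position within the spacer isn't settled, so try the reverse complement of −14 to +13 (with the A as 0), the inherited guide's geometry and a shifted version that still covers the A. If the inherited guide is distant too, position is a weaker explanation, so check binding before tiling over and around each site.
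2. The guides may be expressed without binding. Run RIP-qPCR for the fusion after induction, with the first gene as the positive control. No enrichment points to an inaccessible site or a misfolded guide, so compare the repeat and cassette with the inherited one and shift the spacer, keeping the A covered. Good enrichment without editing points back to position.
3. The transcripts may turn over faster than you can edit them, which is plausible for KLF4 in particular. If overlapping guides bind but do little, try stronger induction, sort the highest expressers and sample at 24, 48 and 72 hours. Check that the new lines still induce as well as the original, since stem cells readily silence transgenes.

To save months, screen guides transiently, using HEK293T with a UTR reporter if necessary, and make lines only from the winners. Normalise SELECT to a nearby unmethylated A, and confirm hits with an H204A fusion, since these guides overlap the probe sites.

If overlapping guides fail, try dPspCas13b with full-length ALKBH5, which tolerates more distant guides. If you only need the site's function, mutating it by base editing may be quicker.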